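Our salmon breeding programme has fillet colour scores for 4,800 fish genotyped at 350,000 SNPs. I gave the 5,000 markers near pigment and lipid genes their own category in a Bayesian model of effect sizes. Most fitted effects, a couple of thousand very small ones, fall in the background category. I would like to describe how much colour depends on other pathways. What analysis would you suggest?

Find out what your model reports when the answer is known. Using your fish's genotypes, create replicate traits controlled entirely by the pigment and lipid markers, then traits with growing background contributions. Hold heritability, fish numbers and category sizes at their real values. Refit, and list every scenario matching your counts by category and effect size.

This matters because linked background markers can absorb weak candidate effects, by the hundreds or thousands. Those magnitudes come from cattle simulations and may not transfer. A candidate-only match leaves other pathways unproven but possible, whereas little simulated leakage supports their involvement.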